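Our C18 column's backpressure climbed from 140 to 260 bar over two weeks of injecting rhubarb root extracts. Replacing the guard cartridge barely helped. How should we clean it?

The likeliest cause is a blocked inlet frit, followed by tannins and polysaccharides on the column head. First replace the column with a union. If pressure remains high, check the inline filter and tubing.

Otherwise, remove the guard, disconnect the detector and reverse the column if the manufacturer permits. For a 150 × 4.6 mm column, flush to waste at 0.5 mL/min:

1. Run 30 mL of 95:5 water/methanol at 40 °C to remove salts and sugars.
2. Follow with 30 mL of methanol for phenolics.
3. Run 30 mL of isopropanol for anthraquinones and resins, slowing the flow if pressure climbs.
4. Return through 15 mL of methanol, restore the normal direction and run unbuffered mobile phase before equilibrating.
5. Check pressure and peak shape with a standard.

An early pressure drop suggests particles or salts, while recovery only after the organic washes suggests adsorbed extract. If neither helps, change the frit if possible. Persistent high pressure or split peaks mean a new column.

For future samples, dilute in starting mobile phase, let stand, then centrifuge and filter at 0.2 µm, checking analyte recovery once. Filtering before dilution misses material that precipitates later. Finish each batch with a strong solvent wash.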